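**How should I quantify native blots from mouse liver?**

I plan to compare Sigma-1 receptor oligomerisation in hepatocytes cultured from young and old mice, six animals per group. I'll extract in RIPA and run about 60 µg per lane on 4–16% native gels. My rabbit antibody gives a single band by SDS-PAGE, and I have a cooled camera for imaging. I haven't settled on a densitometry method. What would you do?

**Best answer**

Before drawing boxes, notice that your only evidence of identity comes from a different kind of experiment. "Specific" means that nothing else responded among the things tested, and a new preparation offers new candidates. Gene delivery has a similar problem: a supposedly neuron-only promoter can also light up sensory hair cells in newborn gerbil ears, possibly owing to the high local dose.

Your antibody passed its test on unfolded proteins and will now meet folded ones and complexes. In cell-line RIPA lysate at your load, it is possible to get a strong top band that is equally strong without the receptor. Nobody knows its source, and I can only suspect that hepatocytes have it. If they do, counting it would inflate oligomers in both groups and could obscure an age difference.

Assume for now that the top is probably background. Run knockout hepatocytes next to wild type at 25 and 60 µg, and box only what the knockout lacks. Lighter loading should reduce the background, so use 60 µg only if the regions stay apart. Also expose live cells to the antagonist BD-1047 (2 µM, three hours), which should drain the lower protomer region into the middle oligomer region. If both controls agree, divide middle by middle plus lower within each lane.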